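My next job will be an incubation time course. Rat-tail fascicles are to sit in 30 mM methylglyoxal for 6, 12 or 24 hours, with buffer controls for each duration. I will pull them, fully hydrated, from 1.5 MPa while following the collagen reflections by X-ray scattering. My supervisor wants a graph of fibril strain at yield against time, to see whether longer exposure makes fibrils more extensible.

I should graph the starting period against incubation time before I graph any strain. In this preparation, D₀ drops below controls by roughly 1 nm at 6 hours and close to 2 nm at 24. My reference therefore moves with the very variable I'm studying. Even with an unchanging yield period, I would get a rising curve, ending about three percentage points above controls.

I'll pull D₀ from frame one and compare it with the time-matched buffer group. Strain can stand alone wherever the offset is within precision or dwarfed by the controls' 2–3 nm extension to yield.

Elsewhere, I'll first try reading absolute D at the tissue's 0.2% offset yield. For each duration, treated minus control gives Δextension = ΔD_yield − ΔD₀.

Any additional strain might be the shortening being pulled back out, or true extensibility from a new rest length. That remains open, so my caption will assert neither.

My supervisor will get both Δ terms against time, with strain and stress plotted underneath.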